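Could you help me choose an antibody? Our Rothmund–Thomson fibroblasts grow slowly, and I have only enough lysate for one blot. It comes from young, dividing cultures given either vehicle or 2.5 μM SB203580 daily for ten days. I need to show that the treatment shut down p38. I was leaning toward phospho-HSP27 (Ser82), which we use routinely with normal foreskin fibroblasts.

Spend that lysate on total MK2, the direct substrate of p38. In Rothmund–Thomson cells, phospho-HSP27 can remain undiminished despite successful inhibition, however well it behaves in foreskin cultures, probably because other kinases phosphorylate the same site.

Load vehicle and treated samples side by side and get good separation around 45–50 kDa. The vehicle sample should give two bands, with activated MK2 on top. Inhibition is confirmed if treatment removes the top band and leaves the bottom one. If vehicle gives no doublet, the blot cannot answer your question.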